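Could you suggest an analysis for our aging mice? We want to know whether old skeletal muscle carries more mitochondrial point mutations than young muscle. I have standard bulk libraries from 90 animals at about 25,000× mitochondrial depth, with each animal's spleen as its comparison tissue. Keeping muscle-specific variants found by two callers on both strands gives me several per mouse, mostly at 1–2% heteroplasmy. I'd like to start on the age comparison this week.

The usual approach is to count everything above 1%, since 250 reads seem convincing. Its flaw is that a systematic error can supply those reads, on both strands and to both callers, while staying just under the limit in spleen. Your cluster at 1–2% could be largely technical, so settle the cutoff before comparing ages.

First, make your primary call set from variants above 5% in muscle and below 1% in spleen. Pool them across mice and plot substitution types by strand, keeping the control region apart.

Then repeat this for 1–2%, 2–3% and 3–5%. If strand asymmetry weakens or transversions grow as the fraction falls, stay at 5%. Excess T>G is the warning sign in human tumor data, but it may not carry over to your workflow, so examine all types. Go lower only if each bin you add resembles the primary set. If that set is too small to judge, keep 5%.

This will discard some real age-related mutations. If those are central to your question, validate a subset in independent, error-corrected libraries before drawing conclusions.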